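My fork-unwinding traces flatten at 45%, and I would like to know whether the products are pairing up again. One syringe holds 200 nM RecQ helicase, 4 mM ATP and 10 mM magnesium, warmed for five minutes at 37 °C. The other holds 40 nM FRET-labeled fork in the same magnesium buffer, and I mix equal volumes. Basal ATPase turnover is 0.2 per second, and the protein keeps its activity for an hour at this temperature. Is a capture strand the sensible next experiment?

Yes, go ahead. A low plateau can be a product of mixing order when a helicase waits on DNA without nucleotide and is then started with ATP. Yours already spends its five minutes with ATP and magnesium and meets DNA last, so that explanation does not apply.

ATP loss in the syringe is negligible too: 0.2 per second × 0.2 µM × 300 seconds is 12 µM out of 4,000 µM. With stable protein and 20 nM fork after mixing, reannealing is a reasonable suspect.

Add an unlabeled oligonucleotide complementary to the duplex region of one strand to the DNA syringe. Titrate it from about twofold to twentyfold over fork, and check that it causes no signal change without enzyme. Keep it short, because excess single-stranded DNA can trap helicase and lower the yield. Separately, mix the two labeled strands at 20 nM each in reaction buffer and follow their pairing.

If they pair on the timescale of your traces and the capture strand lifts the plateau, you have good evidence that reannealing limits the yield.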